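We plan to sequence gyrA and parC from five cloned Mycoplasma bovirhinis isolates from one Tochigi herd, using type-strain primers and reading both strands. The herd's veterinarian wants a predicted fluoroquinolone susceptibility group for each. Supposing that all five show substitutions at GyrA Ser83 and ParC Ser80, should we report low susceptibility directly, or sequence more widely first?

Your assay is modelled on a single reference, and such assays can overlook distant versions of what they seek. Genome screens can miss Yersinia enterocolitica's ail gene, for instance, probably because the database copy is too dissimilar. The counterpart in M. bovirhinis is parC′, a homolog common in Japan that needs its own primers and often bears the only Ser80 change.

For that to mislead you, ordinary parC has to look wild type while the mutation lies elsewhere. In your supposed result, ordinary parC already shows it. Low susceptibility is predicted by a GyrA Ser83 substitution together with a Ser80 substitution in ParC, ParC′ or both. Whether parC′ turned out to be absent, wild type or mutant, you would make the same call.

Report directly, with no further sequencing. List the two substitutions for each isolate and write "predicted low fluoroquinolone susceptibility", explaining that this refers to inhibitory concentrations in culture and does not predict cure.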